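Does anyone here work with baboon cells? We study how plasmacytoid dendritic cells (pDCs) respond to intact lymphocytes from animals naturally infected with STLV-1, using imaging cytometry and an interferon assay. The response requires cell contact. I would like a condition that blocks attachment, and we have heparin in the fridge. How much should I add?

Don't count on any dose blocking it. The related HTLV-1 sits in a cell-surface matrix, where heparin can increase pDC contacts and interferon, probably by bridging surfaces while virions remain shielded. That evidence is slim and may not extend to STLV-1, so allow for either direction. Titrate from zero through 50 U/mL within each animal, scoring conjugates at 4–5 hours and interferon at 20–24 hours. If both climb while heparin leaves a TLR7 agonist response unchanged, suspect added adhesion. Assay transmission independently, because it need not follow sensing.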